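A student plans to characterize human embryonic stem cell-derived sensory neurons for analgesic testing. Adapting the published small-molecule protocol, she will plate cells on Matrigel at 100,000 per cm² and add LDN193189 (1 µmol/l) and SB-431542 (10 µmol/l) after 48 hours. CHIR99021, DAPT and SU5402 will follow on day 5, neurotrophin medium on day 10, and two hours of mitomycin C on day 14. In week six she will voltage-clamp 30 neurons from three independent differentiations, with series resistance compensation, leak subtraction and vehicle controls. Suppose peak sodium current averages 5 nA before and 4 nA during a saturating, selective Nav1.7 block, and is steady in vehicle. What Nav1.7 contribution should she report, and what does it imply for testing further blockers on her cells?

The block removes 1 nA from 5 nA. Steady vehicle recordings argue against rundown, and saturation with a selective compound makes incomplete or off-target block unlikely.

Residual series resistance could distort the ratio. At roughly 1 MΩ after compensation, the voltage error would be 5 mV before block and 4 mV during it. Near the peak of the current-voltage curve, that 1 mV difference should shift the estimate by a few percentage points at most.

The protocol adaptations could alter maturation or subtype mix. However, they retain the usual sequence of neural induction, sensory specification and about four weeks in neurotrophins. Any difference would affect comparison with other cultures, while her measurement of her own cells would remain valid.

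She should report that Nav1.7 carries about 20% of peak sodium current, or 1 nA, in her week-six neurons under her stated holding and test potentials. Further selective blockers should plateau near 20% inhibition, with half-maximal block removing only 0.5 nA, or 10% of the total. Testing is feasible, but the window is narrow, since a 5% drift would equal a quarter of it. Potency should be fitted to the Nav1.7-sensitive component, and inhibition well beyond 20% would suggest action on other channels.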